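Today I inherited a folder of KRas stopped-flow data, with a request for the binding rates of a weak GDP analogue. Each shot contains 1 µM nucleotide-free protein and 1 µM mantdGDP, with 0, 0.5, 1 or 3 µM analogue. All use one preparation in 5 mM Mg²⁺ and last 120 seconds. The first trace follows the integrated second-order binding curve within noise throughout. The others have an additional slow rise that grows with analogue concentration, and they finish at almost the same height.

The usual first move is to fit two competing binding reactions and read the slow rise as probe replacing analogue. Is there any reason not to?

That reading goes wrong when some of the empty protein starts out unable to bind and converts slowly, because the fit blames the delay on the competitor. But the zero-analogue trace would then rise beyond the ordinary tail of equimolar binding. Mine does not, and it covers the same time, buffer and preparation. I have no reason to add a conversion step.

I will numerically integrate R + M ⇌ RM and R + C ⇌ RC, with R as KRas, M as probe and C as analogue. All the protein starts as R. I will share constants across the four traces, use signal = offset + scale × [RM], and start both on-rates at 5 µM⁻¹ s⁻¹. The probe's off-rate stays fixed at 10⁻⁴ s⁻¹, since two minutes cannot define it.

Provided the residuals are flat, I will report the analogue's two rates and Kd = koff/kon.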